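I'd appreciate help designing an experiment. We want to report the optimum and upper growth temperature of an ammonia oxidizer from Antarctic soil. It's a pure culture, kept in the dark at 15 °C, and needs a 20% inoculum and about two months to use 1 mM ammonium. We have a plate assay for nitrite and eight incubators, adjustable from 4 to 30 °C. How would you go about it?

Both numbers describe what a population can keep doing, yet a heavily inoculated bottle shows only a short stretch of its history. Cells moved somewhere slightly too harsh may divide well several times before faltering, probably because each generation inherits some unrepaired damage.

Yours will double only about 2.3 times per bottle. A slow, cold-adapted ammonia oxidizer can post its best first-batch rate at a temperature it cannot sustain, and continue to slow into the third passage. Stopping early could therefore inflate both figures, by an amount that can't be predicted for your strain.

Start triplicates from one active culture at 4, 9, 12, 15, 18, 21, 24 and 27 °C. Measure nitrite on day zero, then twice weekly in warm bottles and every two to four weeks in cold ones. Use the exponential slope of ln(nitrite) as the rate, and note final nitrite too.

Subculture the apparent optimum, its neighbours, any candidate upper limit and the 15 °C control through at least three passages, always moving 20% at 600–700 µM nitrite. Where rate or final nitrite keeps falling relative to the control, report only transient activity. Among the stable temperatures, the fastest is your optimum and the warmest is your demonstrated limit, and they may coincide. Plan on a year or more to finish the cold end.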